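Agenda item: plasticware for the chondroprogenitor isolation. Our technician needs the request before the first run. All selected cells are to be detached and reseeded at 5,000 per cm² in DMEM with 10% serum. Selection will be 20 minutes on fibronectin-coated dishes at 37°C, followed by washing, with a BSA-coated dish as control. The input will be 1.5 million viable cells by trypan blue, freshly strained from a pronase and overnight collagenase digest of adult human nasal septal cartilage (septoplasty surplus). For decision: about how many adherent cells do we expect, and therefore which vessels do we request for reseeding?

The tempting calculation takes about one percent of 1.5 million, giving 15,000 cells, which need 3 cm², or roughly one well of a 12-well plate. But that expectation comes from articular cartilage, where progenitors are a small population concentrated near the joint surface. A 20-minute selection yields so few only if the remaining chondrocytes are slow to bind fibronectin. Figures that low can also describe the cells that go on to form colonies, whereas you will reseed everything that sticks.

Septal cartilage has no articular surface. It has a different developmental origin, its chondrocytes proliferate readily even in adults, and any residual perichondrium contributes fibroblast-like cells that attach quickly. Rapid adhesion therefore need not be rare in your digest, and there is a real risk that tens of percent will remain after washing, though results on this differ between labs.

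Could the digestion push the yield down instead? Pronase can damage surface receptors, and trypan blue says nothing about their condition, although the overnight collagenase step allows some time for recovery. Straining removes most clumps that would inflate the yield, and fresh cells have not acquired the adhesiveness that comes with culture. The BSA dish will reveal nonspecific sticking, but only on the day. None of this fixes the fraction well enough to order for a single number.

Fortunately, the range is cheap to cover. Ten percent is 150,000 cells and needs 30 cm², half is 750,000 and needs 150 cm², and even the entire input needs only 300 cm². I would be prepared for a few hundred thousand cells, treating that as a planning guess until this first run gives you a measured yield.

Request one 12-well plate, one 6-well plate, two T25 flasks and four T75 flasks. Have the technician count the detached cells and divide by 5,000 to get the area, then use wells below about 125,000 cells, T25s from there to about 375,000, and T75s above that, with any remainder going into wells.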